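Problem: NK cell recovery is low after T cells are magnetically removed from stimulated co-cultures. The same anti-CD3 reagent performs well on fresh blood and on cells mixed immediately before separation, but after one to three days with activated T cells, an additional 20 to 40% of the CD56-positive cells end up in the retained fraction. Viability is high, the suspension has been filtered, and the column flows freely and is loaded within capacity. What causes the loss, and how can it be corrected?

The likeliest cause is that NK cells acquire CD3 from activated T cells during contact (trogocytosis), which may be enough for them to bind the beads directly. They can also form stable conjugates with T cells, which pass through filters and are pulled onto the column. Both would be scarce in freshly mixed cells.

To distinguish these, stain the culture before separation for CD3, CD56 and NKp46, and examine it without a singlet gate. Trogocytosis gives CD3-dim, NKp46-positive singlets, which should be depleted from the flow-through if the beads are catching them. Conjugates carry full T cell levels of CD3 and have increased pulse width. CD3-bright, NKp46-negative singlets are CD56-positive T cells, which are being correctly removed.

For trogocytosis, sort live CD56-positive singlets expressing NKp46 or CD16, keeping CD3-dim cells and excluding those as bright as T cells in the same sample. In future cultures, label the NK cells with CFSE before mixing and sort on that. Without a sorter, titrate the beads down so that dim cells pass through, accepting some T cell carryover. CD56 positive selection is also quick, but carries over attached and CD56-positive T cells. Switching to CD4 depletion may not help, as NK cells can become CD4-dim too.

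For conjugates, wash into calcium- and magnesium-free PBS with 0.5% BSA and 2 to 5 mM EDTA, leave for 10 to 15 minutes, and pipette firmly before labelling. Keep the cells cold and separate promptly. If the culture contains stimulating anti-CD3, add Fc block too, since antibody can bridge the two cell types.

Whichever you use, compare CD25 or CD69 on NK cells before and after separation, because the lost cells may be the most activated.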